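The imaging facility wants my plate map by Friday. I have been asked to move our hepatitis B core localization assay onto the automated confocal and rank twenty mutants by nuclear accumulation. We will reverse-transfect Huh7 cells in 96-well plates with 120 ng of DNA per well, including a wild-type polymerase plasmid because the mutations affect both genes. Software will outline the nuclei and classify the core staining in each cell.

A master mix rich in polymerase would cover every cell, but it would also tend to draw core toward the cytoplasm across the plate. Subtle mutants would probably suffer most, and counting more cells cannot undo a real change in where the protein sits.

So the mix comes first. Polymerase mass is T × r/(1 + r), where T is total DNA and r is the polymerase-to-core ratio. Keeping r under 1:5 means less than 20 ng here. I'll begin with 15 ng polymerase and 105 ng core.

That cutoff is only a rule of thumb from one construct. My first plate will give a nuclear mutant 0, 4, 8 or 15 ng polymerase, with core fixed and empty vector filling the gap. If nuclear signal drops along that series, I'll use less.

I'll also survey wild type over doses and times, since early or sparse core can be nuclear anyway. Each screening plate gets identically dosed, timed and stained wild type, plus polymerase-free wells for every mutant. Before ranking, I'll blot for comparable expression.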